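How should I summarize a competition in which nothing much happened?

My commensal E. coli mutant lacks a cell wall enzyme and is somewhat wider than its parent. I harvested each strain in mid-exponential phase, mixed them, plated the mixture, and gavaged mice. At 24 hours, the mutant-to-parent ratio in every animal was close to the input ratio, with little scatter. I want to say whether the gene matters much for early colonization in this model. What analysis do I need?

Most people would calculate a competitive index for each mouse and take the geometric mean, and that is the right choice here.

A neutral result for a shape mutant can mislead when the dose comes from stationary cultures. Some mutants lose their abnormality after growth stops and may pass the gut's early stresses in that condition. You harvested in mid-exponential phase, so your cells went in growing, and that source of concealment does not apply.

Divide each animal's recovered mutant-to-parent ratio by the ratio on your inoculum plates. Take the logarithms, calculate their mean and its 95% confidence interval, and transform those back. Plot the individual mice on a log axis with a line at one. The interval shows how large a disadvantage remains compatible with your counts, which is more informative than a nonsignificant test.

If it is narrow and near one, write that the gene contributed little to competitive colonization at 24 hours in this model with exponential-phase inocula. You need no additional animals to support that statement.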